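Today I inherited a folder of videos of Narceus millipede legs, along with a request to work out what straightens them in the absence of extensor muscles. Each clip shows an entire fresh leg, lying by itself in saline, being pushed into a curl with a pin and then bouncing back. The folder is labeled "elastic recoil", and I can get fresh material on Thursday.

I can't trust that label yet. The narrow coxa may trap hemolymph, so the pin could be pressurizing the leg. I'll film matching bends before and after removing the coxa, then isolate one joint, cutting both adjacent segments open midway. If recovery stretches to seconds and the lone joint stays folded, I'll report that pressure generated by bending probably dominates. If that joint stays quick, as a stone centipede's can, I'll cut its ventral membrane to test for a spring. Dissection injures tissue, so either verdict remains provisional without pressure-controlled torque measurements.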